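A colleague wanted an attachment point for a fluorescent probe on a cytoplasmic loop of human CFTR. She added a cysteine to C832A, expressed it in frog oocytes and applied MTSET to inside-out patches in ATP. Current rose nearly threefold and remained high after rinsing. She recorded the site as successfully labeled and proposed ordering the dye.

Labeling has not been shown. MTSET can produce the same lasting two- to threefold gain in C832A without her cysteine. Before ordering, she should treat that parent identically, calculate leak-subtracted I(after washout)/I(before) for each patch, and require the mutant's ratio to be significantly higher. Matching ratios would leave attachment unresolved, since labeling can be electrically silent. MTSES is no fallback, as 50 µM inhibits this parent strongly and permanently. These effects may not hold everywhere, given mixed results among labs, so her own parent recordings must settle it.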